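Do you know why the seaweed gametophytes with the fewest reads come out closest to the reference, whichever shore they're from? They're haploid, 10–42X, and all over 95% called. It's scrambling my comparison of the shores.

Most likely it's reference bias. Divergent reads map poorly and callers favour the reference when evidence is thin, so shallow samples lose real differences while still looking well called.

First rule out pipeline errors: merging variant-only VCFs with --missing-to-ref, running bcftools consensus without a mask, applying depth or quality filters only to variants, or counting missing genotypes as zero.

To check, downsample a 42X gametophyte to 10X, rerun it and follow a few lost variants. Reference calls with no reads indicate filling, those with alternate reads indicate calling or filtering, and correct genotypes implicate the distance script. Missing ones suggest the script or selective dropout.

Call all samples jointly from the BAMs with ploidy 1, keeping invariant sites. Apply the same rule to both alleles, say at least four reads with 90% agreeing, and set everything else to missing. Calculate each distance over the sites called in both samples. Avoid requiring calls in nearly every gametophyte. Variable sites tend to fail most, so that can flatten the trend by discarding real variation and making everyone resemble the reference.

If a trend remains, plot distance to the reference against depth and compare shores using gametophytes above where it levels off, checking that any remaining depth effect is small beside the shore differences. For shores with fewer than two deep samples, report diversity relative to similar-depth samples from one well-sampled shore. If too few qualify overall, downsample everyone to about 10X and treat the results as relative.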